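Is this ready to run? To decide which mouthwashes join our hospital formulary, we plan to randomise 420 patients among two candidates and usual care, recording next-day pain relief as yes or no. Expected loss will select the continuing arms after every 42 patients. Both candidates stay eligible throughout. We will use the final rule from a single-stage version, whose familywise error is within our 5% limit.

Outcomes lagging behind recruitment shouldn't trouble you, as yours arrive in a day. But the plan isn't ready, because it borrows an error rate from a design in which results never decide who gets measured.

Expected-loss rules can stop sampling an option because it looks convincingly good, leaving chance highs uncorrected. This is probably why they produce extra false positives. With 14 patients per arm at your first look, a mouthwash could stop recruiting on a lucky streak and reach the formulary without being any better.

Dropping can take familywise error above target even with the same 420 patients and the same final rule. Simulate that full design with no true differences, and lengthen the first stage by 42 patients at a time until error is at most 5%. Then confirm power. If you also want early stopping, choose its threshold afterwards, and check the finished design on new simulations.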